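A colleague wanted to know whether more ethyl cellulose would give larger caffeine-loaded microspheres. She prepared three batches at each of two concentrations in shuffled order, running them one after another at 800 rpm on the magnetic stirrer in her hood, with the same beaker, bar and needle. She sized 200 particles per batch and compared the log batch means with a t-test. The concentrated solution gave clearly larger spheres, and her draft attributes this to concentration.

Her analysis is sound. Such a conclusion becomes doubtful when each recipe is made on a different stirrer, since models at equal settings can deliver different agitation and so different particle sizes. All six of her batches came from one instrument with the same fittings, so its influence is common to both groups. She also correctly counted batches as the replicates. She should exponentiate the difference in log means and its confidence limits, then report that diameter ratio as the effect of concentration under her conditions. No further runs are needed.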